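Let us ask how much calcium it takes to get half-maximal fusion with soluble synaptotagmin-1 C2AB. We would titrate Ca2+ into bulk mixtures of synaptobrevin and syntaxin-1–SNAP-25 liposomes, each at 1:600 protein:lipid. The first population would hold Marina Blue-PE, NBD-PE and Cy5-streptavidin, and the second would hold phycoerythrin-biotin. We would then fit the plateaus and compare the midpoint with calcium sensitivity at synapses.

That fit assumes each plateau measures fusion. Yet with C2AB and Ca2+, giving each population the other's probes lowers both mixing signals, especially lipid mixing. With Munc18-1, Munc13-1, NSF, αSNAP and Ca2+ together, it barely matters.

Whether your midpoint also shifts is something you must test. Titrate both orientations, matched for size, protein content and probe loading, and follow lipid and content mixing at every concentration. If newly made liposomes still disagree, present both sets of curves, describe the midpoints as belonging to those signals, and read neither set as fusion extent.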